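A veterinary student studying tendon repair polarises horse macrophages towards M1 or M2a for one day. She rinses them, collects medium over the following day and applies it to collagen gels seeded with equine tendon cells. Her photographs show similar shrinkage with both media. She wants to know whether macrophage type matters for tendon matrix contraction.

Such data arise when medium is collected after rinsing away the polarising agents, so it contains only later secretions.

**1. Why might the gels look alike?**
The rinse may have discarded an early M1 cytokine burst. Assaying both days' media will show whether horse cells behave this way.

**2. If they do, what should she compare?**
She should compare recombinant cocktails matching each subset's measured 0–24 hour secretions, without polarising agents.

**3. How does she validate them?**
She adds the agents back and checks that shrinkage approximates that produced by the original first-day medium.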